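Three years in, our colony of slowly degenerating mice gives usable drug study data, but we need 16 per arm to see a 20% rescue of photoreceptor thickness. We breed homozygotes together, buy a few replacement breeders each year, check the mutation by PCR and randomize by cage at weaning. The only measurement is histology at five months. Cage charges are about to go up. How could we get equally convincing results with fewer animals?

Add OCT so that each mouse serves as its own baseline. Scan before dosing and at about three and five months, then analyze final outer nuclear layer thickness with baseline as a covariate. A correlation of 0.7 between baseline and final thickness would take you from 16 to about nine per arm, whereas 0.5 gets you to about 13. Weaning scans may predict less well, so check in your next cohort before cutting numbers, and keep histology as confirmation.

Also split each litter across treatments, balancing sex. Randomizing whole cages lets litter and cage differences inflate the noise. Mix treatments within cages if you dose individually. For food or water dosing, the cage remains the experimental unit, so spread littermates across cages and analyze accordingly.

Your three years of control data can show where the variation comes from. If it follows parents or purchased breeders, type them for rd8 and Rpe65 Leu450Met. If it follows rack position, even out the lighting. If recut sections disagree, measure blind at fixed distances from the optic nerve and average both eyes, which is also your best option without OCT.

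Finally, share one vehicle group across concurrent drugs and breed in timed batches, since idle breeders and surplus pups may cost as much as the study cages.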